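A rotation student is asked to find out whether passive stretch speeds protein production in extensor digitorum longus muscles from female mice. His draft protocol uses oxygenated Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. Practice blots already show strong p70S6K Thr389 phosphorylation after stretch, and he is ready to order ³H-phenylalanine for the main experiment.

**1. Do his blots show that the protocol is ready?**

No. They show that mTOR signaling responds. In this supplemented buffer, the signal can rise with no detectable gain in synthesis, so he could wrongly decide that stretch leaves protein production unchanged.

**2. What single change matters most?**

He should replace the buffer with high-glucose DMEM (25 mM), which supports both responses, from preincubation onward. Adding a favorite nutrient is not a dependable substitute. DMEM has more amino acids as well as vitamins, and the ingredient responsible has not been identified.

**3. How should he verify the revised protocol?**

The advice rests on a single laboratory's work, so he should run a pilot comparing rest with 90 minutes of intermittent 15% stretch. He should label during the closing 30 minutes with 10 µCi/mL tracer in 2.7 mM total phenylalanine, then count the medium and the washed, acid-precipitated protein:

Synthesis = (cpm/mg protein) ÷ (medium cpm/nmol phenylalanine × 0.5 h).

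This value must increase with stretch. He should also redo his blots using muscles incubated in DMEM.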